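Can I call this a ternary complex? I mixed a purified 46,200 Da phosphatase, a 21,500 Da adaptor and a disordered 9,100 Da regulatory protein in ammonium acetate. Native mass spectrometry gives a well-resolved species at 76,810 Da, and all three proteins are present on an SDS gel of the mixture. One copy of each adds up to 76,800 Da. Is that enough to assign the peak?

Your number comes from a mass spectrometer, which makes summing appropriate. Disorder can change the charges a protein picks up, but it does not inflate the mass calculated from them.

The trouble with small disordered proteins arises when size is inferred from travel through a native gel. There, a complex can appear much heavier than it is, and self-oligomers can overlap unrelated bands. Labs report this to varying degrees, so check with purified standards if you ever assign gel bands.

For your spectrum, proceed normally:

1. Confirm that several consecutive charge states give the same mass.
2. Compare that mass with whole-number combinations of the subunits. The 1:1:1 sum is only 10 Da away. Eight or nine regulators would weigh 72,800 or 81,900 Da, so neither fits.
3. Allow a slight excess for retained solvent or salt.

Report the peak as a 1:1:1 complex under your measurement conditions. You don't need migration standards for this assignment.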